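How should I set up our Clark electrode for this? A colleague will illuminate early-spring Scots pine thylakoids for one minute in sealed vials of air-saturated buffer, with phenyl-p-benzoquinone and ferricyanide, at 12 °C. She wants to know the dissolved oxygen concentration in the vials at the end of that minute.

An electrode lumps production together with consumption, which misleads anyone who wants just one of them. Lit pine thylakoids consume oxygen even with these acceptors, so in air they make photosystem II look weaker than it is.

But that error arises only when the balance is interpreted as production. Your colleague wants the concentration itself. Uptake may well lower it, and will do so in her vials too, so it belongs in the answer.

Use the ordinary air-saturated assay. Calibrate at 12 °C, match her buffer, acceptors, chlorophyll concentration and illumination, and seal without bubbles. Record for 60 seconds, allow for the electrode's own drift, and give her the final concentration, even if it is below the starting one.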